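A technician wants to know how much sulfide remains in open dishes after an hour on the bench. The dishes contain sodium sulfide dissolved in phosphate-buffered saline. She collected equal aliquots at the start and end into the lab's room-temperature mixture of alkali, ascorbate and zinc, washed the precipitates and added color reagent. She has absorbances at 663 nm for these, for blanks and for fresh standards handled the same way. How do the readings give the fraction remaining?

The signal depends on how much sulfide becomes available, how much is trapped and how much turns into dye. Ascorbate is a concern when sulfide must first be released from protein in hot NaOH, where it sharply lowers the yield. Such samples call for heating with only alkali, SDS and zinc. These dishes hold inorganic sulfide with no protein, and nothing was heated. There is no release step to go wrong, so the ordinary calibration applies.

1. An aliquot of volume V and concentration C contains n = CV of sulfide.
2. Zinc precipitates it, and a fraction r survives collection and washing. The washes also remove soluble ascorbate. The pellet holds rn.
3. The acidic reagent converts the trapped sulfide to methylene blue with yield y. In a final volume v, the dye concentration is yrn/v.
4. By the Beer–Lambert law, A = B + εlyrn/v, where B is the blank absorbance, ε is the molar absorptivity and l is the path length.
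5. Samples and standards contain the same form of sulfide and were treated alike, so they share the constant k = εlyr/v. Thus A = B + kn, and k is the slope of absorbance against nanomoles in the standards. Neither r nor y needs to be measured separately.
6. Rearranging gives C = (A − B)/(kV). With V in milliliters, C is in nmol/mL, which equals µM.
7. For equal aliquots, k and V cancel, so the fraction of the starting concentration remaining is (final A − B)/(initial A − B).

She should confirm that her readings lie within the linear range of the standards, calculate this ratio for each dish and report the mean and spread. Her existing measurements serve as they are.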